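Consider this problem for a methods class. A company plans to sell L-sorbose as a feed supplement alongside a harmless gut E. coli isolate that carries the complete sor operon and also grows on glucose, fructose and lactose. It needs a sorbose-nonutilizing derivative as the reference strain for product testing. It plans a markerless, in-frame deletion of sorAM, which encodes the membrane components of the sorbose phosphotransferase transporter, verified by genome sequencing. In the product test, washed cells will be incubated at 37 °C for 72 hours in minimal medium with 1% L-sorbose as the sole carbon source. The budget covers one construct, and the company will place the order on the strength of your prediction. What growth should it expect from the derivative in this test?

We would be tempted to predict no growth, since deleting sorAM disables the dedicated transporter. But that holds only if sorbose has no other way in, and we are supplying a lot of it: 10 g/L divided by 180 g/mol is about 0.056 M, or 56 mM. Over 72 hours, even a poor uptake route could matter.

Our isolate grows on glucose and fructose, so it very likely has both of their phosphotransferase systems. These are not perfectly selective, and L-sorbose differs from D-fructose only in its configuration at carbon 5. They can accept sorbose and deliver sorbose 1-phosphate, the same product that the deleted transporter makes.

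In an E. coli lacking the sor genes, that would be a dead end. Our in-frame deletion, however, is designed to preserve the rest of the operon. SorE can still reduce sorbose 1-phosphate to sorbitol 6-phosphate, and SorD can oxidize that to fructose 6-phosphate, which enters glycolysis.

Could the bypass stay switched off? There is no glucose to compete or cause repression, and the regulator SorC remains intact. Weak expression of the fructose system or slow induction of the sor genes could lengthen the lag, but the glucose system has appreciable basal activity, and three days allows time for adaptation. Washing removes carried-over nutrients and sequencing confirms the deletion, but neither closes another entrance.

We should therefore spend our one construct on blocking metabolism. Deleting sorD alone would be unreliable, because the sorbitol pathway has an equivalent dehydrogenase. The step specific to sorbose is the one catalysed by SorE.

We should tell the company to expect the sorAM derivative to grow, probably more slowly or after a longer lag than its parent. That is likely rather than certain, and we cannot predict the final density. It should instead order a markerless deletion of the whole sor operon, including sorE, which we can be fairly confident will give no appreciable growth in this test.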